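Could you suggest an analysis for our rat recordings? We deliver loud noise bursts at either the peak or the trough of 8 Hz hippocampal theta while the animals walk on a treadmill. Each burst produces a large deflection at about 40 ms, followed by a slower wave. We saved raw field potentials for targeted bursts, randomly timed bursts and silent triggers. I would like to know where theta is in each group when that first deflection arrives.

A quick zero-phase analysis could show both groups nearly aligned at 40 ms despite correct targeting, probably because the later wave leaks backward. Estimate phase causally instead. Fourier transform a raw window ending at 40 ms, zero negative frequencies, double positive ones, and multiply by a causal 6–10 Hz filter's complex response. Invert and take the final angle. Repeat at onset to judge targeting. Filter lag means this mostly shows where theta was heading. The evidence comes from human alpha, so check whether adding your average random-burst response to silent trials produces zero-phase convergence.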